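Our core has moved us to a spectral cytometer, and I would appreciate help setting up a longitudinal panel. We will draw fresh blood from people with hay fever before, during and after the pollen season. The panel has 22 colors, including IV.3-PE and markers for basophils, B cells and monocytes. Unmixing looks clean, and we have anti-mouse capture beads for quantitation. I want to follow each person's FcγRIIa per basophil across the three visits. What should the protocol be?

Build an FcγRIIb blocking step into every FcγRIIa tube at every visit. At the concentration needed for counting, IV.3 attaches to FcγRIIb as well as FcγRIIa. Both carry the same PE label once stained, so no unmixing can tell them apart. Resting basophils have on the order of ten times more IIb than IIa, which means that even modest cross-binding matters. Using less antibody loses IIa signal, and ordinary Fc block or background subtraction will not help. Nor can one baseline correction serve all visits, since IIb may change.

1. Find an IV.3 concentration that reaches a plateau on cells and on beads, testing each separately.
2. Wash the fresh cells and hold them on ice in buffer with azide, so that the blocking antibodies do not alter surface receptor levels.
3. Apply a validated Fc block. Human TruStain FcX is a reasonable choice, but confirm that your product does not reduce specific staining.
4. Give the cells 10 µg/mL of unlabeled 2B6, an anti-FcγRIIb antibody, for around 15 minutes. Use its aglycosylated N297Q form to limit binding through its Fc.
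5. Leave the 2B6 in, add the full panel for around 20 minutes, and wash cold. Adjust these times if needed.
6. At each session, stain beads with the same IV.3 concentration and acquire them with matching settings and consistent unmixing.
7. Regress log bead capacity on log unmixed PE intensity. Convert the basophil and fluorescence-minus-one values, then subtract the latter.

Not every laboratory sees the same cross-reactivity, so run companion tubes without 2B6. With the block, B cells should lose nearly all their IV.3 signal and monocytes should keep theirs. Increase 2B6 if the B cells stay bright. The drop on basophils shows how large your error would have been.

Track the blocked values as antibody-binding sites per cell. True receptor numbers may be up to twice as high because IV.3 is bivalent.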